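The calcium indicator D3cpv is meant to let us watch living neurons work. Yet mouse cerebellar interneurons near the site where its gene is injected can degenerate within two weeks, for reasons unknown. Anyone waiting the conventional three weeks for expression arrives too late.

My other reading concerned sorbitol, ordinarily a gentle osmotic stress for yeast. Combined with mating pheromone it kills many cells, also inexplicably, and their false fluorescence makes two compatible responses look mutually exclusive. In each case, a familiar condition is trusted in circumstances where it never earned that trust.

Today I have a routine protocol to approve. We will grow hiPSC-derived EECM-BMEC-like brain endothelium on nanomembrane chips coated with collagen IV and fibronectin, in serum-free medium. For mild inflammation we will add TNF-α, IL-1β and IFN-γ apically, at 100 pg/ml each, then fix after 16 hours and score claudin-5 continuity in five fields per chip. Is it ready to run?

That word "mild" is inherited from other cultures, and an inherited exposure can destroy what it was supposed to probe. Our dose resembles the three-week wait, and our mixture the paired yeast stimuli, though I cannot claim a common mechanism. Missing cells would interrupt the claudin-5 outlines, and I would overstate junctional remodelling.

So it is not ready. These monolayers lose cells overnight at 50 to 100 pg/ml each, for reasons still untested. Most barriers fail at 25 pg/ml, while about 10 pg/ml activates them. Unlike the imagers, I should keep my schedule and adjust the dose. I will try 0, 1, 10, 25, 50 and 100 pg/ml, surveying whole membranes by phase contrast before fixation so that I cannot blame holes on staining. I will score junctions only at a dose that raises ICAM-1 while coverage and nuclear counts hold.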